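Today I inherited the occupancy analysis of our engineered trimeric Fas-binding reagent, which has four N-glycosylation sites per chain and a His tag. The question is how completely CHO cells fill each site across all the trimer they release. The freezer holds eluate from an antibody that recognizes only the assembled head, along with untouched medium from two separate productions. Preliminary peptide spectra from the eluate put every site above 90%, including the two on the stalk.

First I must purify both untouched harvests on nickel and collect the trimer by size exclusion. A conformation-dependent antibody picks out a subset, which can read around 20 percentage points or more too high, even down on the stalk. I will save part of each harvest for antibody capture, digest everything alike, and compute glycosylated/(glycosylated + unglycosylated) signal per site. Support for this bias is limited, so that pairing will show whether it affects us. My answer will be the nickel-route values, labeled as such.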